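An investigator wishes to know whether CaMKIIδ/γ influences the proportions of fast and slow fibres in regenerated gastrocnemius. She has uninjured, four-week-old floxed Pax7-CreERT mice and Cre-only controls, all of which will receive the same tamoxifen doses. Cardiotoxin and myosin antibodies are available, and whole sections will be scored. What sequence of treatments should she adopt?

The familiar concern, that tamoxifen itself affects muscle, is covered by dosing both groups alike.

Less obvious is that one group must represent total absence, although the intervention only halts production. Wherever some activity survives, a responsive process can magnify it. Uninduced yeast colonies, for example, can stain fully for an abundantly secreted protein, probably because low output collects on the membrane and saturates detection.

Here, kinase inherited from resting satellite cells could act during repair. Fibre types would then resemble those of controls, inviting the conclusion that CaMKII has no influence.

Waiting cannot be trusted to prevent this, since preliminary observations put the protein's persistence in quiescent cells at three months or more. She should give six daily doses, continue weekly to week 8, and then inject cardiotoxin purely for depletion. Eight weeks of regeneration should dilute the protein and supply fibres with knockout nuclei. At week 16, a separate cohort provides baseline sections and myoblasts for a western blot. With loss confirmed, she reinjures the same muscle and types the fibres once they have matured.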